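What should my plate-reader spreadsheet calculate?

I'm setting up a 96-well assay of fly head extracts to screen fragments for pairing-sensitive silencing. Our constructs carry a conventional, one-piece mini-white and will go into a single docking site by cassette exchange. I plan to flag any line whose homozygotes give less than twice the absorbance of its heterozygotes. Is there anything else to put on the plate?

Best answer: Add heterozygotes and homozygotes of the empty cassette at that docking site. With a split mini-white joined by ΦC31 integration, some sites give several times to around tenfold more pigment in homozygotes without any fragment. If yours does likewise, your rule could miss substantial repression.

Use replicate extracts with equal head numbers, matched for sex and age, and subtract background. Have the sheet calculate heterozygote/homozygote for each line, then divide by that ratio for the empty cassette. Values around 1 mean little or no pairing-sensitive silencing, and higher values are read as evidence for it. Keep the four readings beside each score.

Is this sure to work? You can rely on it to show whether a fragment reduces pigment by a greater factor in homozygotes. It can't establish that pairing is responsible, since pigment might respond nonlinearly to expression. The extent of the excess with one-piece reporters also isn't established, but if yours simply doubles, both baselines will agree. Either way, reserve those wells and score against them.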